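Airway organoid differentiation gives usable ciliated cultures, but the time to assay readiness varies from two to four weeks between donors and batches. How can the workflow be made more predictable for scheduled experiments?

The most dependable fix is to standardise the starting cells and schedule experiments for the slow end of the range, around day 28 to 30. Ciliated cultures generally remain usable for another week or two with regular feeding, so holding fast donors is easier than hurrying slow ones. Confirm once that your readout is stable across that window.

Much of the avoidable variation comes from the state of the cells when differentiation begins. Bank ten or more vials per donor at passage 1 or 2, and start every run from a fresh vial with the same expansion schedule. Seed counted cells, for example 3,000 to 5,000 per 25 µl dome, and switch medium at a defined organoid size, such as 80 to 100 µm. Medium and matrix are the next suspects, so reserve single lots, feed on fixed days, and protect retinoic acid from light and repeated thawing.

To see which matters most, run three banked donors together on two or three occasions. If the same donor always lags, give it an earlier start. If all shift together, look at reagents and handling. Including one reference donor in subsequent batches keeps that check going.

Define readiness numerically, such as beating in at least 70% of thirty organoids, and score the same wells at days 14 and 21. After a few runs, the day 14 score should give useful warning of a late batch. Starting a backup batch a week apart protects bookings that cannot move.

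If your organoids are nasal and grown in Matrigel, check whether slow batches are solid, which probably leaves little room for cilia. Four days in growth-factor-free Advanced DMEM/F-12 can open lumens, with beating following after 6 to 10 days in complete PneumaCult-ALI plus 10 µM DAPT. Results vary between labs, so test it against a direct switch first. Hollow lung organoids don't need this step.

For other persistently slow donors, try 10 µM DAPT from about day 7 for one to two weeks. Notch inhibition promotes ciliation at the expense of secretory cells, so it suits beat measurements better than mucus or infection studies, and it should be applied to all groups being compared. If timing remains too loose, apical-out organoids aggregated from fixed cell numbers in microwells are more uniform and often ciliate in two to three weeks, although the assay would need revalidating.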